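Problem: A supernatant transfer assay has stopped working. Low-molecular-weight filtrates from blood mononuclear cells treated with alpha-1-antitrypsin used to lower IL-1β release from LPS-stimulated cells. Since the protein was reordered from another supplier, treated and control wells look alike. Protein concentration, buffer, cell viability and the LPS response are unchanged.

Check the protein's free Cys232 thiol, which activity appears to track. Products purified with a reducing step, such as Zemaira, are thiol-rich. Expect little or nothing from thiol-poor ones such as Prolastin, although ATP-triggered assays favor oxidized protein. Matching buffers does not free the cysteine.

Assay both lots fluorimetrically after buffer exchange, and divide blank-corrected thiol molarity by protein molarity (4 mg/ml is about 77 µM). If the replacement is much lower, obtain thiol-rich material. Evidence is limited and no cutoff is validated, so confirm activity beside a working lot in the same donors.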